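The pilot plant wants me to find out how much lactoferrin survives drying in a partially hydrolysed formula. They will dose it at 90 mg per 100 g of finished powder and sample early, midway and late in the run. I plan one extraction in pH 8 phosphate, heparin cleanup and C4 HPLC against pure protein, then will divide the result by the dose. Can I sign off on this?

I would be attributing everything missing to one process, although the sample goes through a second process on my bench. When loss is calculated by difference, anything the assay fails to release or capture gets added to it. Standards that avoid the preparation cannot separate the two.

So lactoferrin stuck to the residue, or kept off the heparin by calcium, would be charged to the dryer. The plant might change its temperatures for nothing. My buffer is often perfectly good, but with this type of formula it yields nearly complete recovery in some hands and around half in others. The reason is unknown, and I can't tell which to expect.

Before signing, I'll add known amounts of lactoferrin to this powder and measure their recovery through two warm phosphate extractions. If I get under 90%, I'll switch to phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 at pH 6.0, using two or three extractions at this dose. I'll check the homogenate's pH too, since this mixture recovers less at 7 and 8. With only one lab's evidence for it, it must pass the same spike test. Even then, a fresh spike says nothing about denatured protein, so I'll report heparin-binding lactoferrin, with this product's measured recovery beside it.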